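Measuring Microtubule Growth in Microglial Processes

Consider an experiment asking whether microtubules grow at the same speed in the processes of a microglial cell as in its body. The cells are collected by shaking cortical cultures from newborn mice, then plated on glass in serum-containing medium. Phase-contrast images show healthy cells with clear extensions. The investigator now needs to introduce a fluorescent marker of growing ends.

Deliver a plus-tip reporter using single-stranded AAV-DJ with a CBh promoter, and image after two days. The required volume in milliliters is cell number × 5 × 10^4 divided by the titer in genomes/mL. Expect weak, homogeneous expression suited to tracking, without detectable induction of inflammatory markers. Although microglia are considered difficult targets, these cultures accept this catalogue capsid readily, so mRNA, evolved capsids and week-long incubations generally add needless expense or delay. Because outcomes differ between laboratories, first confirm trackable comets and compare inflammatory transcripts with those of untreated cells.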